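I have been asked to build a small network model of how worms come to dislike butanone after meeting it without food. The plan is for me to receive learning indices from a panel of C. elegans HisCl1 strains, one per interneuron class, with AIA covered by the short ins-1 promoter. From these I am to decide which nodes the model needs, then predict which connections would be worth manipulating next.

Ordinarily I would delete every node whose silencing leaves learning unchanged, but that rule would wrongly remove AIA. The short ins-1 strain learns on histamine even though AIA matters, and all my predictions about connections would inherit the mistake.

What I need is a pair of strains. One is the wider gcy-28d::HisCl1 line, in which histamine wipes out most learning. The other is that same line with HisCl1 knocked down in AIA, which brings learning back. I will request sense and antisense constructs under long ins-1, injected at matching concentrations, plus a parallel GFP knockdown to see how far the RNA travels. Both strains need odor and mock conditioning, each with and without histamine, followed by drug-free testing.

I am tempted to explain the difference between drivers by wiring in a redundant pathway. However, weaker silencing by the short promoter could explain it too, so I won't hard-code redundancy.

AIA stays in the model, and I will constrain its contribution with the learning recovered between those two strains.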